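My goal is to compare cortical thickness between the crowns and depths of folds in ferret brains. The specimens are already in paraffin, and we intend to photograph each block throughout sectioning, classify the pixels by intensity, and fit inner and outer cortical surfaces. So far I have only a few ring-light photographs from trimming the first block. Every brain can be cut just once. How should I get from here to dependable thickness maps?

Your thickness estimates will depend most on how you light the blocks. A ring light reveals cortex lying under the wax, displacing apparent boundaries wherever a fold slopes through the cut.

Arrange a broad source opposite the camera, both roughly 57° from the surface normal, and orient a polarizer to pass s-polarization. At this exact Brewster setting, expect knife streaks with little gray/white separation. Keeping camera and polarizer still, elevate the source a few degrees and redirect it onto the face. Try several heights with both tissues exposed, and choose the strongest boundary with essentially no underlying cortex visible, even if streaks persist. Only then train your classifier, using anatomical labels, because a lighting change can invert the two intensities.

Image through a telecentric lens and correct foreshortening with an affine fit to a grid in the cutting plane. Translate frames only along the microtome's travel, filter the streaks, and look for depth smearing in orthogonal views before fitting surfaces.

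Experience with this lighting is limited, and the inner boundary may remain soft. Verify it on stained sections at both crowns and depths.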